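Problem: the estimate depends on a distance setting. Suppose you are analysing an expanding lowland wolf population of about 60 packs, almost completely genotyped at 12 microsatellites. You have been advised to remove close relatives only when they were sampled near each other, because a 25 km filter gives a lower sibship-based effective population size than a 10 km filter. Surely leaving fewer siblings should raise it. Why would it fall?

Cause: The reason is unsettled, but the drop is real. In such wolf populations, expect to lose roughly 40% of the estimate between 10 and 25 km. Wide removal might take out neighbouring breeders. Alternatively, a small marker panel might create false sibships that make the estimate shrink along with the sample.

Diagnosis, if you need to tell these apart: Randomly thin the 10 km dataset to the size of the 25 km dataset several times, and re-estimate each time. A similar fall points to sample size, which calls for retaining more animals or adding markers. A smaller fall means that it matters which wolves are removed.

Remedy: You can act without knowing the cause, because removal within about one home range brings wolf estimates close to the effective size calculated from life histories. Work in five-year cohorts and set a first-degree relatedness threshold from simulated families, trying 0.45 first. Drop one animal from each qualifying pair within 10 km, run COLONY with full likelihood and monogamy, and report that result.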